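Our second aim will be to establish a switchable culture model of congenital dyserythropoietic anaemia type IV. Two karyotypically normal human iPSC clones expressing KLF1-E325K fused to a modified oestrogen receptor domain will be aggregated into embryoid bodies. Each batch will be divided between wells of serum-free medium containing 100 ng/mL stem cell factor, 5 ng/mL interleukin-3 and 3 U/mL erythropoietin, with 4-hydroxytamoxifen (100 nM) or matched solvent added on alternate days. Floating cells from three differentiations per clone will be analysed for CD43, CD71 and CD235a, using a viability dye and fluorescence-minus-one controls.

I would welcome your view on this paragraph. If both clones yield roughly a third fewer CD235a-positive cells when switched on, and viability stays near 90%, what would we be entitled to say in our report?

If this report later proved wrong despite good viability and clean gates, I would look first at what the solvent comparison cannot separate. Treated wells receive both an active fusion protein and 4-hydroxytamoxifen, so a drug effect would appear in both clones. However, the drug would have to remove a third of the erythroid output on its own. At 100 nM it can occupy oestrogen receptors, but this is an ordinary switching dose, well below the micromolar range where general toxicity is expected. An effect that large is unlikely, although treating the parental line would be a cheap confirmation.

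The second possibility is an error of attribution. Switching on adds nuclear KLF1 protein as well as introducing E325K, and extra normal KLF1 can itself alter erythroid proliferation and maturation. That would not undermine the finding that your fusion reduces output. It would matter if you claimed that the substitution was specifically responsible, which needs a wild-type KLF1 fusion expressed at a similar level.

Finally, 90% viability describes the floating cells present at harvest, so it cannot exclude earlier death or slower division. These are routes to a lower yield and would leave the observation intact. Your CD43 and CD71 data will help to locate the effect: preserved CD43-positive numbers with a smaller CD71/CD235a double-positive share would point to the erythroid step.

You would be entitled to report that activating KLF1-E325K reduced the yield of CD235a-positive cells by about a third relative to solvent in two clones, without an evident loss of viability at harvest. Give absolute counts as well as percentages. You can describe this as consistent with impaired erythropoiesis and as a useful basis for a switchable model, leaving mutation specificity and reproduction of the full disease phenotype for later work.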